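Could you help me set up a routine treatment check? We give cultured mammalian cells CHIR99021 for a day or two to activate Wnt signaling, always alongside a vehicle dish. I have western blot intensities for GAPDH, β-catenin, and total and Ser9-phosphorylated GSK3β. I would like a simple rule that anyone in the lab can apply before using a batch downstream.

Cells treated with CHIR99021 can end up with less GSK3β protein, as well as less kinase activity. SH-SY5Y cells given 10 µM for 24 hours are one example. Your rule should therefore explicitly permit a lower total band, since insisting on a match with vehicle can reject good cultures.

Use GAPDH to assess loading. Express each of the other three signals relative to GAPDH, then divide treated by matched vehicle. Accept the batch if β-catenin is up and loading is similar.

To define "up," run several independent pilots with your own cells, dose and timing, ideally checking AXIN2 induction. Pick a boundary outside vehicle-to-vehicle variation, and make sure that it separates confirmed treatments from vehicle-only comparisons.

Keep phospho-Ser9 for information, as the compound works without it. Its ratio to total GSK3β can climb purely because the total drops, so always show all three numbers.

The drop is not guaranteed in every system. Let it strengthen your conclusion only if your pilots reproduce it.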